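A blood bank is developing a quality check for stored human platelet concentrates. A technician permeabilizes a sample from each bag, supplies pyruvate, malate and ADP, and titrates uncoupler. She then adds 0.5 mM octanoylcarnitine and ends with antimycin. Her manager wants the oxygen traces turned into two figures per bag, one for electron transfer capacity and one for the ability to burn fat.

1. What would a quick report based on the last plateau before antimycin get wrong?

It could understate capacity and blame storage for an effect of the assay. Octanoylcarnitine can decrease uncoupled platelet flux on NADH-linked substrates, and such a decrease does not establish impaired fat oxidation.

2. How should she obtain the two figures?

She should split each sample. One chamber receives pyruvate, malate, glutamate, succinate, ADP and titrated uncoupler, without octanoylcarnitine. Its highest stable flux minus the antimycin rate is the capacity. The other stays coupled and receives ADP with 0.1 mM malate, followed by octanoylcarnitine and cytochrome c. Fat oxidation is the flux after cytochrome c minus the flux on low malate.

3. How can she tell how much the original order affects stored platelets?

She must test it, since the effect is only lightly documented. She should inject octanoylcarnitine or vehicle into matched uncoupled samples and calculate 1 − (flux after/flux before) from antimycin-corrected readings near the injection. Any loss beyond that with vehicle estimates the inhibition.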